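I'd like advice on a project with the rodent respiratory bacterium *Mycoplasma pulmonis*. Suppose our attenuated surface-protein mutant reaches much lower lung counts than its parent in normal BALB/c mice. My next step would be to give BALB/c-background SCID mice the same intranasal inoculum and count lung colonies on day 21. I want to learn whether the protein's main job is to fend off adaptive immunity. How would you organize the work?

Choose the dose in the SCID mice themselves. An inoculum that exposes poor colonization in normal mice can hide it in SCID mice, so equal counts at one dose wouldn't settle your question. The example comes from *Borrelia burgdorferi*: its DbpA/DbpB adhesin mutant matches the parent in SCID mice at around 10^4 organisms and trails at around 10^3, though the support is only anecdotal. That concerns skin injection in young C3H-background mice. Whether your organism, route and mice behave similarly is unknown, and the *Borrelia* doses don't transfer.

1. Give small SCID groups the parent or the mutant, at your usual inoculum and at a tenfold dilution in the same volume. This is the step that matters most.

2. Count lung colonies on day 21. A useful dose infects reliably with the parent while leaving the mutant clearly lower. A dose at which the parent often fails is too low.

3. If you want to know when the defect begins, sample lungs from normal mice early, at about day 3. Keep another group to day 28 and measure antibodies to an antigen both strains make. Check that the parent is easily detected early and induces antibodies later. An early mutant shortfall with no later antibodies fits a failure to establish, although adaptive immunity could still have a later role.

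4. To estimate the immune contribution, run both hosts at the same doses, since diluting only the SCID inoculum confounds host with dose. Fit log burden against strain, host and their interaction. The interaction tests whether the mutant's deficit differs between hosts. This needs more mice, and how well it will resolve the contribution is uncertain.

Stay with your usual inoculum if both pilot doses separate the strains, and adopt the dilution if it alone does. If neither works, test closer to the parent's infectious threshold before assigning the protein a mainly immune role.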